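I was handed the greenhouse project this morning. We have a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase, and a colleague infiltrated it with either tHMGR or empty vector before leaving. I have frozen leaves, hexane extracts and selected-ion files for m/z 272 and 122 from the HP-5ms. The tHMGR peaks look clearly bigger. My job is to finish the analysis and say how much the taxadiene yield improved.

Before I calculate anything, the biology bothers me. This synthase draws mainly on the plastid MEP pathway, while tHMGR feeds the cytosolic mevalonate pathway. Some exchange is possible, but there is a simpler explanation. In this species tHMGR raises a host compound that runs about 0.1 minute before taxadiene and shares 272, 257, 122 and 107. These files would count both as product. The empty vector cannot help, because the treatment itself raises the compound.

First, I need tHMGR in leaves with no synthase. Every plant of our line carries the synthase, so I must get wild-type plants. I will infiltrate both genotypes with empty vector or tHMGR, giving four groups.

Second, I will acquire full scans over m/z 30–300, starting with the old extracts.

Third, I will overlay 272 and 122 with the host compound's extra ions, 218, 203, 175 and 147. I will step through the peak, especially its leading edge, comparing spectra with reference taxadiene and the wild-type tHMGR extract. The compound's structure is unknown and its abundance and separation may vary, so I need to see it on our instrument.

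Fourth, if both are present, I will mix extract from the empty-vector synthase line with extract from tHMGR-treated wild type. I will adjust the ramp, or change columns, until that mixture resolves, then rerun everything and integrate only taxadiene.

Fifth, if they will not separate, I will write that the effect is undetermined. Subtracting the wild-type area is tempting, but I do not know that both genotypes make equal amounts of the compound.

Finally, I will claim an improvement only if the resolved peak grows, matches taxadiene's whole spectrum and is absent from wild type. If the gain disappears, I will suggest DXS and geranylgeranyl diphosphate synthase, which supply the plastid route.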